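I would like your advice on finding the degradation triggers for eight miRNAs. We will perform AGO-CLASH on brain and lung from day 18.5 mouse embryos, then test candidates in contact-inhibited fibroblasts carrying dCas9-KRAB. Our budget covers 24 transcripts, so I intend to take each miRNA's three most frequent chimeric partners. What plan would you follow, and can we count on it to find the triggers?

Spend those 24 places differently. In this system, triggers range from plentiful to scarce, and frequency poorly identifies them even among conserved, well-paired sites.

Capture your eight miRNAs' chimeras with biotinylated probes. Select sites in UTRs or noncoding RNAs that match the seed perfectly, have no more than seven consecutive mismatches after it, and pair at six or more consecutive positions within the miRNA's final 13. Require positive vertebrate phyloP for both segments. For each miRNA, choose the three fibroblast-expressed sites with the lowest free energy against its 3′ region, however few their reads.

Advance a transcript when two guides each increase the miRNA without increasing its passenger. Then delete 100–300 base pairs around the site and measure the miRNA with and without ZSWIM8.

No, you cannot count on success. Most candidates will fail, many miRNAs will yield nothing, and this ranking has not been shown to outperform others. Labs also disagree about counts, so see where established triggers such as Cyrano land under each ranking. Start with energy, and add counts if they recover those controls.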